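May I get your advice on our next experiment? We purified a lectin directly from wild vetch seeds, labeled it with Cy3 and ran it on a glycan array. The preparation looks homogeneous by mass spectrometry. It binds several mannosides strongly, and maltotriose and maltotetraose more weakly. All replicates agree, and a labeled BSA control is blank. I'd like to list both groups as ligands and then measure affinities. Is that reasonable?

Yes, list both. Maltodextrin hits are suspect when a lectin carries a maltose-binding protein tag, which can bind those spots even with maltose present. Yours came straight from seeds and has no fusion partner, so there is no reason to add maltotriose as a tag blocker. Recognition of both mannose and glucose is also familiar among legume lectins.

Run a lectin dilution series to confirm the ranking. Then measure solution affinities for your best mannoside and maltotriose, for example by titration calorimetry with unlabeled protein.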